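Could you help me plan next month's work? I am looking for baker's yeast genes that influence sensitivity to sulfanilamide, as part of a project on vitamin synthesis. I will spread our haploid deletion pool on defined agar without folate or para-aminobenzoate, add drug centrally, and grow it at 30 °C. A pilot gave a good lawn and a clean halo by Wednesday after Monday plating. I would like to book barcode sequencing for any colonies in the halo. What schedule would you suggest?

Allow at least a week before picking, and treat Wednesday's clean halo as inconclusive. The lawn meets little drug, whereas protected cells within the halo may still grow very slowly. Sulfonamide-resistant E. coli can take about seven days to show. That timing is not established for yeast, so measure your own.

Plate about ten million cells per dish, with parent-only dishes alongside to reveal spontaneous resistance and fading inhibition. Keep both sets from drying out. Photograph at 48 hours, then count daily through day seven, continuing if the library's excess over the controls is still rising. Pick when that excess levels off, and keep the sequencing booking flexible. Normal growth without drug is no reason to shorten the wait.

Read barcodes from up to about 48 colonies per dish, requiring two separate colonies per gene. Retest each candidate mixed 1:500 with its parent for the same duration, looking for it in at least three of four halo colonies. A halo that stays bare means only that you detected no resistance under these conditions.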